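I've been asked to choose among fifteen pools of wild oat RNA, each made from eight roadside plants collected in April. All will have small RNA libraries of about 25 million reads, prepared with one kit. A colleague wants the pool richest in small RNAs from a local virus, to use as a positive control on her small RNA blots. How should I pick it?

This looks like judging samples by a downstream response, which hides positives that respond poorly. Plants can be infected yet yield hardly any viral small RNA, possibly through weak silencing, so even a deep library can miss a mostly infected pool. In a prevalence survey I would have to test individuals.

Here, though, the downstream product is the very thing wanted. Some quiet pools may well be infected, but they would make poor blot controls regardless, and discovering their infections couldn't change my choice. I'll map each library to the virus, rank by reads per million, and hand over the top pool, with no plant-by-plant RT-PCR.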